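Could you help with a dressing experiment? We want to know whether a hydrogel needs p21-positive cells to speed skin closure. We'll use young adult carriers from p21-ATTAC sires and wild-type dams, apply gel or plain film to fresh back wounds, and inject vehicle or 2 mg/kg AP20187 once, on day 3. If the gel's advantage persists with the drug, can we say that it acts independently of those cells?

You would be inferring independence from a removal that nobody has measured. A benefit can survive depletion simply because enough of the responsible cells survive too. With oxidation-sensitive implants, breakdown continues after almost all neutrophils are removed, yet virtually stops when those and related immune cells cannot make oxidants. A small remnant may be all it takes.

Your gel could similarly act through surviving p21-positive cells, or through their work before the injection, and you would discard a real mechanism. Wild-type dams make all your carriers heterozygous. One dose at 2 mg/kg can impair closure in homozygotes while leaving heterozygotes unaffected, probably because a single copy kills poorly. Moreover, wound edges start making p21 from stored message in roughly 90 minutes, and by day 3 removal may no longer matter.

Not every lab sees this, so verify it under your dressings. Breed homozygotes for all four groups, confirming them by genomic qPCR, and add drug-treated wild types. Inject shortly before wounding. At 24 hours, stain for p21 protein and score each layer separately, since keratinocytes may persist while dermal cells decline. Then compare the gel's advantage over days 1–3, drawing conclusions only about the cells you actually depleted.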